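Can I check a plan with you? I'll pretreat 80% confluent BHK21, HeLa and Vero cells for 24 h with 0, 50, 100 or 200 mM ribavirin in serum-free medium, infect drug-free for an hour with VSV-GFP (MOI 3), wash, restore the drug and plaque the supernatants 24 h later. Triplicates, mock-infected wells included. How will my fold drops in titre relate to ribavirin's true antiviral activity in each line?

The first thing I notice is the unit. Ribavirin is normally used in culture at tens to hundreds of micromolar, and 50–200 mM is roughly a thousand times that. At 244 g/mol, you would be adding about 12–49 mg/ml, and roughly 50–200 mOsm to a medium that starts near 300.

Would the cells tolerate that well enough for the titres to mean anything? I doubt it. Ribavirin depletes GTP and slows growth at far lower concentrations, and yours would face about 48 hours of it without serum, with considerable osmotic stress at the upper doses. Dying or metabolically crippled cells make little VSV, whether or not a drug has any selective antiviral action. Nor would the damage cancel between lines, because they differ in ribavirin uptake, phosphorylation and stress tolerance. Your untreated wells don't share that damage, and the mock-infected wells only help if you treat them and measure viability.

I'd check whether you meant µM. Then I'd run roughly 10–1,000 µM, with cell counts and a viability assay on uninfected wells given the same 48-hour serum-free treatment, and compare titres only at doses that leave each line largely healthy.

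As written, your fold drops will combine viral inhibition with host toxicity, probably overstating the specific antiviral effect by a different amount in each line. They could not reliably rank the three lines.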